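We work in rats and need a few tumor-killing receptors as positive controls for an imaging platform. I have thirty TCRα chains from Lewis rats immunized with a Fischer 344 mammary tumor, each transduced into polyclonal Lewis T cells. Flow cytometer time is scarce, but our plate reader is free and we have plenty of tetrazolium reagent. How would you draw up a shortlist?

Most people would first look for growth on arrested tumor cells. Unfortunately, T cells that kill a tumor may barely proliferate against it, and perhaps half your usable chains could disappear. That estimate comes from sparse mouse evidence, so check it in rats.

Run Fischer 344 splenocytes as a parallel stimulator, with Lewis splenocytes and a Lewis tumor as controls. As starting conditions, use 100,000 responders with 300,000 splenocytes or 50,000 tumor cells, after treating the stimulators with mitomycin C and washing. Include responders alone, read triplicates after 72 hours, and repeat.

Shortlist any chain that, in either assay, significantly beats its own backgrounds and the allogeneic responses of untransduced and vector-only cells by ANOVA with Tukey's correction.

Spend your cytometer time on those chains and a few double negatives. After 24 hours at 2:1 with untreated fluorescent tumor, measure the share of targets taking up propidium iodide. Choose chains that kill significantly above control T cells and leave the Lewis tumor unharmed. Any killers found only through splenocytes show what the simpler screen would have cost.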